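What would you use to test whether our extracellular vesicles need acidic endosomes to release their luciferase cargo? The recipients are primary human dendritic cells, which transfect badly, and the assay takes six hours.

I would use bafilomycin A1 and ammonium chloride in parallel. Neither needs transfection, and they neutralise endosomes by different mechanisms.

Pretreat for 30 to 60 minutes with 50 nM bafilomycin or 20 mM ammonium chloride in medium buffered to pH 7.4, alongside matched vehicle controls. Keep the inhibitors present for all six hours and during washes, since ammonium chloride reverses within minutes. Pilot bafilomycin at 10 to 100 nM, choose the lowest dose that abolishes LysoTracker staining, then test at least three donors. Even high doses can leave mild acidification that LysoTracker misses. This varies between systems, so check pH across the six hours with a calibrated ratiometric dextran. Concanamycin A at 10 to 50 nM is a good substitute for bafilomycin. Avoid chloroquine, which can itself promote endosomal escape.

Make sure your readout measures release. Total cellular luciferase includes trapped cargo, and may rise when the inhibitors prevent its degradation. Without a recipient reporter, I would extract the cytosol with digitonin, titrating around 10 to 50 µg/mL for ten minutes on ice. Choose conditions that release LDH but not lysosomal hexosaminidase, check that they leave the vesicles intact, and report cytosolic luciferase as a fraction of the total.

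Include these controls:

- Use VSV-G-bearing vesicles as a positive control for acid-dependent delivery, which both inhibitors should suppress.
- Measure labelled vesicle uptake at one hour, so reduced entry is not mistaken for reduced release.
- Incubate cells with vesicles at 4 °C to estimate background from surface binding.
- Check viability at six hours, and test both inhibitors directly on luciferase in vesicle lysate.

If both inhibitors reduce cytosolic delivery with uptake and viability preserved, release probably requires acidification, either directly or through endosomal maturation or proteolysis. If only the VSV-G control falls and neutralisation is verified, your vesicles probably do not need it. If only ammonium chloride blocks release, strong acidification is probably unnecessary but a mild pH drop may matter, although swelling or altered trafficking could also explain the block.

Should fractionation prove too noisy, switch to HiBiT-tagged cargo and supply cytosolic LgBiT by mRNA electroporation, which dendritic cells tolerate much better than plasmid transfection. Check CD83 and CD86 afterwards, because maturation changes both uptake and endosomal pH.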